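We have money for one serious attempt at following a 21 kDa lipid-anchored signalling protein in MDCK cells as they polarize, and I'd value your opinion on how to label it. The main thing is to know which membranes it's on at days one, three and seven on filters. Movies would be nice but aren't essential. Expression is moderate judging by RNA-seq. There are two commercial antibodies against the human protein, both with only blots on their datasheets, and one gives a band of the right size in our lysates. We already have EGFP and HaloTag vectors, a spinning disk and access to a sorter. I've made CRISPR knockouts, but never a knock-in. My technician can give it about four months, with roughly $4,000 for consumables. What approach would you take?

I'd make a knock-in, checking the tag and antibody first. Endogenous expression matters because excess lipid-anchored protein can spill onto the wrong membranes.

1. In month one, make a knockout pool and compare antibody staining with wild type on filters, trying PFA with saponin, and methanol. If both are blank, try unmasking the epitope after PFA: 30 minutes in 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9.0, then 5 minutes at 95°C and thorough washes. Results vary between labs, so check that monolayers and markers survive. If staining is clear and disappears in the knockout, skip the knock-in.
2. Meanwhile, compare EGFP and myc versions by weak transient expression. EGFP can redirect small lipid-anchored proteins, though yours may tolerate it. Use the N terminus for a prenylated protein, the C terminus for a myristoylated one, or just after the signal peptide for a GPI anchor. Include a flexible linker.
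3. In months two and three, electroporate Cas9 RNP with a donor carrying 500 to 800 bp arms, trying two guides against the dog locus. Sort positives (for myc, screen clones by PCR), then check junction sequences, fusion size and normal polarization in two or three clones.
4. In month four, image the time course with ZO-1, podocalyxin and E-cadherin, mounting excised filters with cells facing the coverslip.

This should just fit your budget. If the tags disagree, use myc and check it by fractionating and blotting wild-type cells. Otherwise I prefer EGFP because it's sortable and anti-GFP staining can rescue dim signal, though Halo is better if movies become important. If editing fails by week ten, use a stable line with the lowest detectable expression.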